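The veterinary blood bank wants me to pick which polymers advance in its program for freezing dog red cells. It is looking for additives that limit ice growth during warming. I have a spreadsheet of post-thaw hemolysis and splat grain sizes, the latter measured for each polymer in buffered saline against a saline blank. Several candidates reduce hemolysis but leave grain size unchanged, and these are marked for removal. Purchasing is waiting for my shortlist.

I can't drop those candidates yet. The spreadsheet ranks what each polymer does alone, whereas the bank cares about ice in a red cell suspension. An apparently inactive polymer can inhibit recrystallization with cells present, so this screen could discard something useful. Support for that is confined to one polymer and one cell type, which means I need our own measurements.

For each protective candidate, I'll run saline, polymer in saline, washed cells in saline, and polymer plus washed cells. I'll keep the protective dose and match hematocrit between the cell groups, testing a series that includes the bank's working value. Activity seen only in a denser suspension would not establish activity in their bags.

After annealing splats at −8 °C for 20 minutes, I'll average the ten largest grain sizes per field to get G, using at least three independent replicates. A candidate returns to the shortlist if G(polymer + cells)/G(cells) is clearly lower than both one and G(polymer)/G(saline) at working hematocrit. Those inactive both ways can lose priority as ice inhibitors. I'll keep hemolysis as a separate criterion, since smaller grains do not prove better recovery.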